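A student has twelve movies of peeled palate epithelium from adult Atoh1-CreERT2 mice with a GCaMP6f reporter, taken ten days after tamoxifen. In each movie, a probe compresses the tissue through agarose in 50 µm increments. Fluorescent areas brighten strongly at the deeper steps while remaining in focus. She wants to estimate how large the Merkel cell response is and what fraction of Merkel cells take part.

Begin with where the light comes from. GCaMP is made by cells in which Cre acted and by their descendants. After background subtraction, a region's fractional response is therefore

R = wM + (1 − w)N,

where w is the Merkel share of baseline fluorescence, and M and N are the fractional responses of Merkel and other labeled cells.

Reading R as M is safe when w approaches one. With Atoh1-CreERT2 in adult oral epithelium, however, Merkel cells may occupy only a tenth of the label. Nor is N zero, because other epithelial cells respond to compression, sometimes more strongly. The second term can dominate, and being real calcium, it passes motion controls. The procedure follows from this.

1. **Estimate the Merkel share.** Stain each region for GFP and keratin 8 (K8). Specificity, a rough proxy for w, is double-positive cells divided by GFP-positive cells. Use areas if borders are unclear. Dividing by K8-positive cells gives coverage, which cannot justify attribution. Evidence against this driver is limited, so let your own cross's staining decide.

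2. **Push w toward one.** Prefer VGLUT3-Cre and validate it likewise. Extra tamoxifen is unlikely to help. Outline individual 9–12 µm cell bodies, rejecting irregular patches and, in gingiva, unclustered cells.

3. **Evoke M.** Peel the flat posterior palate after 1–1.5 hours in room-temperature dispase. Mount it basal side down under 1.5–2% low-melting agarose on an inverted microscope. Apply deepening one-second presses 45–90 seconds apart.

4. **Measure M.** Register, drop blurred frames, subtract background, and compute (F − F0)/F0 against baseline F0. Omit cells that never recover.

5. **Establish the denominator.** Confirm viability with 75 mM KCl, then divide compression responders by viable cells. Expect a minority.

The existing movies describe labeled epithelial cells, except where an individual responder is shown to contain K8.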